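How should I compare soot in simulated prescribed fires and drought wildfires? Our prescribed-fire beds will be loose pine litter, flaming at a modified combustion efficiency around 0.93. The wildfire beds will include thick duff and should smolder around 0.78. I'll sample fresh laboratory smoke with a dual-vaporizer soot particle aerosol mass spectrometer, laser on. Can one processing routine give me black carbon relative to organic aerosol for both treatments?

Yes, if it limits black carbon to C₁⁺–C₄⁺, which matches thermal-optical ratios in both regimes. Summing every cluster works for your flaming beds but exaggerates the wildfire ratio, because larger clusters make up about 90% of apparent black carbon in smoldering duff smoke. They probably come from laser-charred organics.

Run filters alongside (NIOSH-870, corrected for adsorbed vapor) and compare both sums with elemental carbon/(1.8 × organic carbon). Keep the full sum if it agrees, and fall back on filters if nothing does. If only C₁⁺–C₄⁺ fits both treatments, use it throughout.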